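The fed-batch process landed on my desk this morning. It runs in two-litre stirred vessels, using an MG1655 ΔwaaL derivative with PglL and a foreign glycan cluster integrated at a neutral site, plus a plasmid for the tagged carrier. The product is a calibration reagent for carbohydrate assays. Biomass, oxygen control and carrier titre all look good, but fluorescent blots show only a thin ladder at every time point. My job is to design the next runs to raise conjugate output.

I could fill the calendar with feed profiles, but they would all inherit the same chromosome. MG1655 is K-12, and neither losing waaL nor integrating genes elsewhere has removed its residual O-antigen cluster. Those genes can impede a foreign pathway even though no native O-antigen appears.

I'll start by quantifying unsaturated scans as ladder signal over total carrier signal, with background removed. I also need glycan antiserum and a PglL-negative sample to authenticate the ladder. High conversion would send me straight to process work.

If it is low, I'll check glycan synthesis in a ligase-positive background and make sure our pathway needs nothing from wbbH through wbbL. Then I'll recombineer that block out, excise the marker and leave wecA alone. The first pair of vessels will compare parent and mutant under the same feed and induction, judged on conversion and purified conjugate sugar per litre.

A possible gain of around tenfold justifies the cloning. That expectation rests on limited shake-flask evidence, though, and my vessels may behave differently. If they show no benefit, glycan supply and expression balance come next.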